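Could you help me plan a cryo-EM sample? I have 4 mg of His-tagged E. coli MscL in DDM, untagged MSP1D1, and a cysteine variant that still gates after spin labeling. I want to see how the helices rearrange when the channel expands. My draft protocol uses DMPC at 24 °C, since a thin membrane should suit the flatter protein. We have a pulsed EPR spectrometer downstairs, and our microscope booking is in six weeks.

The conformation a channel adopts in a nanodisc need not follow the lipid's bulk thickness. MscL stays closed in DMPC or DOPC discs, while longer DSPC, assembled far below its 55 °C melting point, favors expansion. Switching to DSPC is your most important change.

1. Dissolve DSPC in buffer with 20 mM cholate and 0.05% DDM. Prepare a DOPC control alongside it.
2. Combine channel, MSP1D1 and lipid near a 1:1:80 molar ratio, checking that several lipid rings fit around the protein. Larger scaffolds may assemble less reliably.
3. Leave the mixture for 40 minutes at room temperature, add adsorbent beads overnight at 4 °C, and recover loaded discs on nickel resin. Resist heating or adding lipid to raise the yield. Underfilled discs may be what generates tension, so either change might weaken the effect, although this is untested.
4. Run DEER on both lipids using your variant, provided its label sits on a moving helix. Expect two distances per state from a pentamer. Limit multispin artifacts by reducing pump efficiency or applying power scaling.
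5. Simulate the closed distribution Q, and scale it and each measured P to sum to one. Compute the overlap, Σ√(PQ), and earth mover's distance, Σ|F_P − F_Q|Δr, with F the cumulative distribution and Δr the bin width. Make grids once DSPC repeatedly gives less overlap and more distance than DOPC.
6. Collect generously and classify without symmetry first, seeking flatter side views and wider pores. The particles are heterogeneous, so even tens of thousands of movies may place helices without resolving side chains.
7. Confirm by hydrogen-deuterium exchange, looking for increased uptake around the pore entrance.

Keep the screen even if time is tight, because the mechanism is unproven. Simply chilling your DMPC will not substitute. Call the structure expanded or possibly subconducting, as its pore should fall well short of the roughly 28 Å estimated for full opening.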